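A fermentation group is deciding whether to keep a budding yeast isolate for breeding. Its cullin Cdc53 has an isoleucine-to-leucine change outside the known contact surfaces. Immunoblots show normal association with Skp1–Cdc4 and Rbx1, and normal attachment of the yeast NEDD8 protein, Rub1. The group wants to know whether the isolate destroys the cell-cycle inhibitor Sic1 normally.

None of these blots measures Sic1. Approximately, its abundance is S = p/(b + ART), where p is synthesis, b background loss, A assembled ligase, R recruitment and T ubiquitin transfer. Normal A leaves R unknown, and even conservative scaffold changes may lower R, though yeast evidence is lacking here.

Therefore, estimate R as Sic1 recovered per Cdc4 with each cullin present, equalizing inputs by proteasome inhibition in drug-permeable cells. Removing ligase should multiply S by 1 + ART/b, so deplete Cdc53 and Cdc4 separately in stage-matched cultures. A rise confined to wild-type strains suggests that ART was already near zero.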